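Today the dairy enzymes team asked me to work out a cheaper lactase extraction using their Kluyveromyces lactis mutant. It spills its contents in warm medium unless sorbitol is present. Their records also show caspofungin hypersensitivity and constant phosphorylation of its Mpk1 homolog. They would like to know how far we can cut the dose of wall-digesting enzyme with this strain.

Lysis reflects the balance between internal pressure and the wall that contains it. These records cannot tell me which side changed. If the strain hoards glycerol and has built up its wall in response, it might actually need more enzyme.

My first job is a digestion curve for mutant and parent. I'll wash log-phase cells into water at roughly 0.7 A600 and watch relative absorbance with and without 150 µg/ml Zymolyase 20T, adjusting the dose if this species requires it. I'll also compare their internal glycerol during unstressed growth, corrected for culture density.

Then I need to shut off glycerol synthesis and recheck lysis, drug sensitivity and kinase phosphorylation. In S. cerevisiae that takes deleting both GPD1 and GPD2, so I must identify every counterpart here.

Easy digestion, unchanged glycerol and no rescue would indicate a faulty wall and justify trying smaller doses. Resistance, raised glycerol and rescue would indicate excess turgor. I want agreement before naming a cause, because remodeled defective walls can resist digestion too. The pressure explanation comes from a single S. cerevisiae background, so these checks must show whether it applies here.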